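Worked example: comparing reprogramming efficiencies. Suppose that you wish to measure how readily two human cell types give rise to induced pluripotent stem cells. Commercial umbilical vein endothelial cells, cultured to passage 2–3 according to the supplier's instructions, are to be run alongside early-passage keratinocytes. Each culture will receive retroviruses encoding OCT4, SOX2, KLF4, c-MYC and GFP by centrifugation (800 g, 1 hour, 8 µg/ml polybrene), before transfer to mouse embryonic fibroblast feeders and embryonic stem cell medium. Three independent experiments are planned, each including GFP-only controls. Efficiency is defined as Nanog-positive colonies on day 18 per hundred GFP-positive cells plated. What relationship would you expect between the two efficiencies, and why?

I start from the fact that this method was developed on fibroblasts. It relies on cells that divide, so that retrovirus can integrate, and that attach and survive on feeders in stem cell medium. Early-passage umbilical vein endothelial cells are adherent, proliferate vigorously and transduce well. Their neonatal origin should also mean a low senescence barrier. Keratinocytes have their own advantages, being already epithelial and expressing KLF4 and c-MYC, but the calcium in stem cell medium encourages them to differentiate, so some transduced cells will drop out.

I wonder whether residual cord blood progenitors could supply colonies credited to endothelium. They are mostly non-adherent, however, and medium changes and two or three passages without their cytokines should remove nearly all of them. To account for an efficiency near 1%, a contaminant present at one in a thousand would need more than one colony per cell. I can dismiss that.

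Could unequal infection decide the comparison? Dividing by GFP-positive cells corrects much of it, although GFP does not guarantee delivery of all four factors. That would matter if one culture transduced poorly, but both should infect well by centrifugation, and the GFP controls will show this.

I expect both to reprogram efficiently compared with fibroblasts, with the endothelial cells probably ahead by a small multiple. As rough estimates, I would expect one to three Nanog-positive colonies per hundred GFP-positive endothelial cells, against one or fewer for keratinocytes. I would read that as a real difference in reprogramming under these conditions.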